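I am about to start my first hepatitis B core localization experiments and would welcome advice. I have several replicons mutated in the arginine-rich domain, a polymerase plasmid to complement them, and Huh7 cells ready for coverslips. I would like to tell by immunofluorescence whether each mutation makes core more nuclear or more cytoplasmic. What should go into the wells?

For every 500 ng of replicon, begin with under 100 ng of polymerase plasmid, and prepare matching wells with none. Resist raising it to get the best replication, as accounts from Huh7 cells say that too much reduces core's nuclear buildup. Wild-type core can be plainly nuclear too, especially early or at modest expression, so run it with the same dose, schedule and antibody. Confirm on a Western blot that your mutants make similar amounts of core. Then judge each against that baseline, accepting a cytoplasmic result only when the wells lacking added polymerase show it too.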